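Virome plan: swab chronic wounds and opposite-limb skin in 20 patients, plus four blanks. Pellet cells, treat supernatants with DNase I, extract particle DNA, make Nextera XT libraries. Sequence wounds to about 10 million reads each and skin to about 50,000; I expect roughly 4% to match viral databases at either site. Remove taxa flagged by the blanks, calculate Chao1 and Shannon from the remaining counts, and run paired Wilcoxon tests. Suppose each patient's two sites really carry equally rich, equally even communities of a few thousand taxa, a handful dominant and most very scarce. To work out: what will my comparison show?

At 4%, each wound yields about 400,000 viral reads and each skin sample about 2,000. That 200-fold gap would matter little if 2,000 reads captured nearly everything, but there are a few thousand taxa and a handful take most reads. Skin libraries will miss most scarce taxa, while wound libraries will recover many.

Chao1 estimates unseen taxa from singletons and doubletons, but it is a lower bound and will probably fall well short in such shallow, uneven samples. Shannon depends more on the dominant taxa, so its downward bias on skin will be smaller. Both biases point the same way in all 20 pairs, which is exactly what a paired Wilcoxon test detects. Removing taxa found in blanks won't correct this.

My comparison will therefore probably show significantly higher diversity in wounds, markedly for Chao1 and modestly for Shannon, despite no true difference. Subsampling each pair to equal viral read counts should remove the gap, and estimating actual richness will require much deeper skin sequencing.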